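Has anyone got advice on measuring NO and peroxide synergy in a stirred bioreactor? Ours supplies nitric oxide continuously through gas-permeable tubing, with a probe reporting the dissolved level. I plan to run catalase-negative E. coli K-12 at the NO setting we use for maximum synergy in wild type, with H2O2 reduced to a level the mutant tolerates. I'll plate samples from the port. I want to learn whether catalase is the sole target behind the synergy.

Run a tenth of your normal NO level as well. With a single addition of DEA NONOate in buffered LB, a catalase mutant in 0.5 mM H2O2 is sensitized at 0.06 mM donor but not at 0.6 mM, the better dose for wild type. A setting optimized on wild type can therefore conceal the second pathway, which involves respiratory arrest and Fre, a flavin reductase.

Whether continuous delivery behaves the same way hasn't been established, and those donor concentrations aren't dissolved NO set points, so make the comparison in your own reactor.

Find a peroxide dose that just holds growth without killing. Run zero, one-tenth and full NO, each with and without it, at matched pH and aeration. Calculate surviving fractions at matched times. You have synergy when survival with both is less than NO-only survival multiplied by peroxide-only survival, by a margin exceeding run-to-run scatter.

If both settings come up empty, try more levels of each agent and more sampling times, although even a thorough negative won't prove catalase is the sole target. If the full setting sensitizes, keep it. If only the reduced one does, switch to that.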